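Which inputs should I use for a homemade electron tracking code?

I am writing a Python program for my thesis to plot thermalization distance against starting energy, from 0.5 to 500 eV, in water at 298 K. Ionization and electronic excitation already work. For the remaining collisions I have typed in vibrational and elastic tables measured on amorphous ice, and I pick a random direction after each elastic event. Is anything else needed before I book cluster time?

Keep the vibrational tables, but change the elastic input below 100 eV. That matters more than anything else here. Isotropic deflection is the right way to use the ice numbers, but they are too small for the liquid. Electrons hold their heading too long and can finish several times too far away, especially below 20 eV. A multiplier tuned at one energy leaves others wrong.

1. Get elastic mean free paths derived from liquid-microjet photoelectron measurements and ab initio calculations, with their matching differential cross sections. Compute σ_el = 1/(nλ_el), taking n = 33.4 nm⁻³.
2. At each energy, build the normalized cumulative distribution of (dσ/dΩ)sin θ and invert it to draw θ. Draw the azimuth uniformly. Without angular data, the next best choice is the liquid momentum-transfer cross section with isotropic deflection.
3. Verify that σ_el(1 − ⟨cos θ⟩) returns the liquid momentum-transfer value, roughly 3–10 times below σ_el over 1–100 eV.
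4. Below the tables, keep the elastic cross section rising toward zero energy, and let vibrational ones peak near 1 eV and then fall. Vary both extrapolations.
5. Compare with photoinjection distances below 2.5 eV. At 8–14 eV, and again with your full secondary spectrum, compare with the radiolysis root-mean-square separation of about 7–8 nm, multiplying any quoted Gaussian spur width by √3. Above a few hundred eV, check roughly against continuous-slowing-down ranges.
6. If 5–15 eV distances stay long, try transient anion capture that ends tracks locally before touching the elastic data. Start from gas-phase dissociative attachment divided by about seven, plus short-range autodetachment. Report runs with and without capture.

Support for this recipe comes from one framework partly tuned to these benchmarks, and other labs report mixed results, so run step 5 yourself. Matching another ice-based code validates nothing physical. The recipe is unestablished for ice, vapor or hot water, and classical trajectories are doubtful below 0.1–0.2 eV.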